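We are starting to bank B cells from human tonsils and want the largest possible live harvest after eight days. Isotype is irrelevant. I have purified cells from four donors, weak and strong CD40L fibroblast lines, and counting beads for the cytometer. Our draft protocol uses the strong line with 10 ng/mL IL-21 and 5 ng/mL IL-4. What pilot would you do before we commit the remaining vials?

Make IL-21 alone your leading candidate. With blood B cells on these feeders, IL-4 can depress survival and yield at just 1 ng/mL, and strong CD40L deepens the damage. Your draft pairs the two without needing IgE. Tonsil cells differ in activation state and may respond differently, so the pilot should test whether this carries over.

For each donor, cross 0 and 5 ng/mL IL-4 with both lines, at 1,000 and 4,000 feeders per well. Seed 1,000 B cells, hold IL-21 at 10 ng/mL, and randomise replicates across 96-well plates. Merely trying a smaller IL-4 dose could miss the problem, because both doses might be harmful.

At day 8, record viability and bead-based live B-cell counts. Calculate the strong-minus-weak difference separately with and without IL-4. If it becomes more negative with IL-4, the signals are working against each other.

Bank without IL-4 unless it clearly helps your material. The strong line may then serve well. Should you later want IgE, start with abundant weak feeders and minimal IL-4.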